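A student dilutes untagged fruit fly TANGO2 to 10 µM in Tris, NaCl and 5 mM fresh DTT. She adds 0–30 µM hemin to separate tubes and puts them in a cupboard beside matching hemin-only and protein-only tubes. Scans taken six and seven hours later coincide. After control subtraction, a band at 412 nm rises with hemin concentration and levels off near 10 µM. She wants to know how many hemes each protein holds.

Question 1: When can this kind of measurement underestimate binding?

Answer: It can do so when samples are read early without reductant, because TANGO2-family proteins may need over four hours to respond to ferric hemin.

Question 2: Does that concern apply to her tubes?

Answer: It does not. They contained reductant, and the signal was steady after six hours, so she can interpret the titration normally.

Question 3: What should she conclude?

Answer: Dividing the saturating hemin concentration by the protein concentration gives 10/10, which suggests one heme per protein under these conditions.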